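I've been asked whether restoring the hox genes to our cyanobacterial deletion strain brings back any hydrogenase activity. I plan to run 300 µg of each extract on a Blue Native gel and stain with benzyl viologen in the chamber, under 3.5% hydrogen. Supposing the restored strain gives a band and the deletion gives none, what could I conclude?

I'd be testing at a single low input, which can leave capable responders silent. Some embryonic neurons likewise seem to ignore stripes of a guidance protein until its concentration is raised. Chamber gas can hide even a major Hox complex, which is why inventories need pure hydrogen.

But that error needs someone to interpret an absence, and I'd be interpreting a band. Other forms may well stay invisible without making this one less real, and the deletion has no Hox to hide. I could conclude that activity is restored, which is all I've been asked. I'll stain in the chamber as planned, with the two lanes side by side.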